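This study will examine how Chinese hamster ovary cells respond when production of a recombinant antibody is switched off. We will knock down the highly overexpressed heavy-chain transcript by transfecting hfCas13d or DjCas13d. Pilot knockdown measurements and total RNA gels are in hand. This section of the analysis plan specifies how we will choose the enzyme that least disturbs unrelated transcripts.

We will rank the enzymes by retention of coexpressed, untargeted mCherry: background-subtracted fluorescence with the targeting guide divided by that with the same enzyme's non-targeting guide. Using identical backbones and four replicates read at 48 hours, we will choose the value nearest one at comparable knockdown.

The gels will disqualify neither enzyme, because DjCas13d can alter hundreds of genes without fragmenting rRNA, while the usually cleaner hfCas13d sometimes fragments it. Evidence is limited and comes from human and mouse cells, so triplicate RNA-seq against each enzyme's own control will check our choice.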